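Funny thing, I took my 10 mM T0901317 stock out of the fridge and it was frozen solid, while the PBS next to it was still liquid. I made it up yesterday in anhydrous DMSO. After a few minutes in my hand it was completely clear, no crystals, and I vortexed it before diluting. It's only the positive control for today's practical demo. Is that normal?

Yes, that's completely normal. Pure DMSO freezes at about 18.5 °C, so it goes solid in a 4 °C fridge, while PBS stays liquid until just below 0 °C. Your stock thawed clear and you vortexed it, so go ahead with the demo.

Afterwards, store it in small, tightly capped aliquots at −20 °C. Let each reach room temperature before opening, because DMSO readily absorbs water, which can make the compound less soluble over time.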